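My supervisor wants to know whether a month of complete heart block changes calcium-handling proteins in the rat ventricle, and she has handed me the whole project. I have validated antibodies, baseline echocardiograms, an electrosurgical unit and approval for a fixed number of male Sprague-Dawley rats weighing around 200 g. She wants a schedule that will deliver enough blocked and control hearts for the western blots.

My blots depend on rats surviving in block. My instinct is to needle the node, but an energized needle sticks and tears the myocardium as it comes out. I could lose half to bleeding. Injections are unattractive too, since ethanol tends to give temporary block and formaldehyde usually kills. Surface coagulation reaches the node, provided the tip is narrow. At 2 mm it usually hits the aorta, with fatal results.

With our approved anesthesia, ventilation and analgesia, I will proceed as follows.

1. I will polish a straight wire, 0.8 mm wide and about 3 cm long, to a rounded end and secure it to the pencil with insulating tape.
2. I will open the right chest between ribs three and four and retract the auricle with a pointed cotton swab, since forceps and sutures can slip or draw blood.
3. I will find the fat pad between auricle and aortic root, then rest the tip between pad and aorta. It must neither penetrate nor touch the aorta.
4. I will use coagulation mode at 20 W for 5 seconds or 25 W for 3 seconds.
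5. I will look for P waves independent of a slow, regular escape rhythm, repeating once if block is absent after a minute.
6. I will watch closely for two hours, when death or returning conduction is likeliest.
7. I will record five-minute ECGs at weeks one, two and four, look for reduced ejection fraction, and compare nodal trichrome staining with unpowered shams, which also supply my control ventricles.

The evidence is limited, and some labs succeed with needles. I will therefore pilot on our generator and schedule from the fraction of all operated rats still blocked. If any bleed, I will first inspect tip width, polish and aortic clearance. This diameter may not be optimal, short ECGs can miss intermittent conduction, and I cannot assume stability past four weeks.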